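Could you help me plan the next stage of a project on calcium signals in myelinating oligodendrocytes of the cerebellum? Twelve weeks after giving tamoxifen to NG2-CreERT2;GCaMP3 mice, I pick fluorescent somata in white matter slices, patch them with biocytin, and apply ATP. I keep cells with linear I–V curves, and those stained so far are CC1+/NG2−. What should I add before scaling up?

First establish whether you are recording myelinating cells at all. Yours are probably still differentiating: such cells share that profile, and GCaMP3 becomes hard to see as they mature, even months after tamoxifen. Call them putatively premyelinating for now. Stain your fills for myelin basic protein, confirm that adjacent myelin stains at that depth, and trace processes plane by plane for continuity with sheaths. Evidence for dimming is slim, so compare native and anti-GFP signals in your cerebellar sections. For myelinating cells, guide the pipette with a second reporter verified to stay bright.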